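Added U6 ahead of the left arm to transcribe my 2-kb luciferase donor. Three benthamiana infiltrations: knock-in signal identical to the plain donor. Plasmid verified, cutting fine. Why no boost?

My best bet is promoter placement. U6 ahead of the left arm can do nothing where U6 outside the right arm, reading back through the donor, helps. Build that version, with any donor-release guide sites flanking the whole module. The better end may vary by locus, so compare both against the plain donor in three independent infiltrations.

Don't drop U6 yet. Pol III terminates at runs of about four to six Ts, which your donor almost certainly contains, but a full-length RNA may be unnecessary. The aim is to open the donor duplex, though that mechanism is unproven.

Your signal may also be mostly donor leakage, which would hide any difference. Run each donor with and without the guide. If signal persists without it, remove any in-frame start codon or promoter fragment ahead of luciferase. Confirm real knock-ins by sequencing both junctions.

If neither placement helps, check that U6 is active by RT-PCR near each end of the donor at two to three days, using DNase, random primers and a no-RT control. Then consider a Pol II promoter such as 35S or ubiquitin, making sure luciferase cannot be translated from that transcript, or background will swamp the knock-in signal. Or put the donor on a bean yellow dwarf virus replicon. I wouldn't take the plain donor alone into tissue culture, as it may give no stable knock-ins.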